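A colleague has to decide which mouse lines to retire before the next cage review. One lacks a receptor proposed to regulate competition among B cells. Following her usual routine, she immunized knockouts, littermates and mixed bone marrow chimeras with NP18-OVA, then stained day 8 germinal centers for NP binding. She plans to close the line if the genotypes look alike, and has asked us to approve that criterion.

Keep the line for now, because these experiments could look negative even if the hypothesis is right. At 18 haptens per carrier, avidity gives NP-specific cells such a lead that OVA-specific rivals scarcely appear. Removing a restraint on the leader would change little. The chimeras offer no independent reassurance, since they received the same antigen. They also address mutant versus wild-type fitness, which is separate from the balance between specificities.

The deciding experiment needs lighter conjugates. She should try roughly NP3-OVA and NP9-OVA in wild-type mice, confirming that OVA leads with one, NP leads with the other, and the minority remains easy to count. She should then give each to knockouts and littermates, measure both NP and OVA tetramer binding in day 8 germinal centers, and divide each animal's normally dominant frequency by its subdominant frequency.

A higher knockout ratio with both antigens would justify keeping the line and making a B cell-specific deletion. Unchanged, precisely estimated ratios would be better grounds for retirement, although they would leave later selection untested.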